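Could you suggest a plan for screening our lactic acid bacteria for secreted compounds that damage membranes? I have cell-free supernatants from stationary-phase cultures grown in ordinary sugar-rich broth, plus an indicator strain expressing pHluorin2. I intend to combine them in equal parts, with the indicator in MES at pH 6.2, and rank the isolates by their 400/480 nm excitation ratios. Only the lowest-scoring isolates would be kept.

Neutralize every supernatant to pH 6.2 with NaOH before adding cells. Even against 200 mM MES, acidic broth containing lactate can weaken fluorescence and remove both excitation peaks, so you could discard producers and keep inactive isolates.

After 30 minutes of exposure, measure 520 nm emission, exciting at 400, 440 and 480 nm. Rank a well only if its 440 reading is below the average of the other two, even when its ratio looks healthy. Otherwise, check its pH and repeat. This effect is not well characterized, so scan controls with and without neutralization.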